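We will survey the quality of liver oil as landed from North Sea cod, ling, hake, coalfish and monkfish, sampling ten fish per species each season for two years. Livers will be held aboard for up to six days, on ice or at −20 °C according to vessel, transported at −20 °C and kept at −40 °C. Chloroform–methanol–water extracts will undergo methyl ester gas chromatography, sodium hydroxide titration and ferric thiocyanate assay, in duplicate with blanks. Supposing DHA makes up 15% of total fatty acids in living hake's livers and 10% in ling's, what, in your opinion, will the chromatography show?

Methyl ester chromatography reports each fatty acid's share of the total, so the question is whether six days on ice could selectively remove much DHA.

Liver lipases will stay active on ice and release free fatty acids. However, released DHA is still extracted into chloroform and is counted by a standard total fatty acid methylation. Oxidation does destroy DHA, but little oxygen penetrates intact, chilled liver. Even a peroxide value of 20 meq/kg represents about 10 mmol of hydroperoxide per kilogram of oil, against roughly 450 mmol of DHA in the hake oil. If all of that came from DHA, its share would fall by roughly 0.3 percentage points, far short of the five-point species gap.

Storage may well show up in the titration and peroxide results, where it is properly part of quality as landed. The chromatography should show DHA close to 15% of total fatty acids in hake and 10% in ling, with ordinary variation among fish, whether the livers were iced or frozen.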